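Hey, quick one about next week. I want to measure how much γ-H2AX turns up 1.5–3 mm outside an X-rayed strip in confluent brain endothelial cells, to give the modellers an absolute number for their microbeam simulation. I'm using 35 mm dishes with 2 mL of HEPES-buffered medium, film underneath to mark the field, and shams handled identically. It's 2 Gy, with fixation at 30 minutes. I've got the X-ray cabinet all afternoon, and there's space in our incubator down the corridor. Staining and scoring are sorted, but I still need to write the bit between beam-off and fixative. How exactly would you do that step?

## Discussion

The modellers need γ-H2AX at a known distance from the strip, so whatever happens during the 30 minutes must preserve the meaning of that distance. Scattered dose contributes, but it is fixed at beam-off, and the film locates the field. HEPES should hold pH adequately for half an hour without CO2. Cooling would slow focus formation, which at first favors the incubator.

However, any bystander response at 1.5 to 3 mm may depend on factors released into the medium. In 30 minutes, a small molecule diffuses roughly one to two millimeters and a protein considerably less, so the scoring region lies near the edge of diffusive reach. Carrying 2 mL down a corridor would slosh it across the dish in seconds, potentially delivering signal farther out or diluting it away. Shams would not reveal this, because they have no irradiated strip releasing anything. How much of the response travels through the medium rather than cell junctions is uncertain, but mixing is a credible source of bias in an absolute number, and the cabinet is free all afternoon.

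The dish should therefore stay exactly where it was irradiated until it is fixed. Set it, lid on and film beneath, on a level, vibration-free warming plate or prewarmed block, having checked in a spare dish that the medium stays near 37°C. A warmed cover that transmits the beam will limit convection. Let the medium settle for about ten minutes, irradiate, and start the timer at beam-off. Leave the door closed and the dish untouched. At 30 minutes, aspirate in place and immediately add fixative, without swirling or a preliminary rinse. Give shams the same stay in the cabinet with the beam off, and move dishes only once they are fixed.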